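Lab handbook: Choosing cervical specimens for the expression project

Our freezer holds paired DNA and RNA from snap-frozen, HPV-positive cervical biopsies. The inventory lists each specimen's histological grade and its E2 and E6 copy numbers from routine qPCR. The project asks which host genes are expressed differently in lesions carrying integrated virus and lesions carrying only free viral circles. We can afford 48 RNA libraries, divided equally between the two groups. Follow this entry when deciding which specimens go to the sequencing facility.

Establish the groups by testing all of E1 through L1. An amplicon reports only damage that interrupts it, so the inventory's E2 values may miss about a quarter of integrations. Those specimens would enter the episomal group and blur the expression differences.

1. Select well-preserved DNA with one confirmed genotype. Long targets fail in degraded material, and this approach is unvalidated for multiple infections.
2. Prepare genotype-specific primers and hydrolysis probes for five 1–2 kb tiles spanning E1, E2, E4/E5, L2 and L1. Minimize gaps, because breaks there are invisible. This step matters most, and a few extra short targets cannot replace it.
3. Include an E6/E7 reference, since integration usually spares that region. Match its length to the tiles so that fragmentation affects them equally.
4. Run each reaction separately with a lengthened extension and its own standard curve. Verify efficiency, because these products are long for qPCR.
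5. Calculate R as the lowest tile count divided by the E6/E7 count. An average would hide a single break.
6. Provisionally label R above 0.9 presumed episomal, 0.1–0.9 mixed, and below 0.1 integrated. Repeatedly test intact controls handled like specimens, and lower the upper cutoff if they fall beneath it.
7. Calculate copies per cell as 2 × E6/E7 copies ÷ copies of a single-copy human gene. Flag negative calls above roughly 40, because abundant episomes mask integrants.
8. Sequence junctions in a subset to check that they match the depleted tiles. Tandem integrants can look episomal, and deleted episomes can look integrated. Ligation-mediated PCR also misses junctions, so repeat it with fresh DNA and another restriction enzyme before overturning a call.
9. Choose 24 presumed episomal specimens and 24 mixed or integrated specimens, matched for grade so that severity does not drive the comparison. Plan to repeat the analysis without flagged specimens.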